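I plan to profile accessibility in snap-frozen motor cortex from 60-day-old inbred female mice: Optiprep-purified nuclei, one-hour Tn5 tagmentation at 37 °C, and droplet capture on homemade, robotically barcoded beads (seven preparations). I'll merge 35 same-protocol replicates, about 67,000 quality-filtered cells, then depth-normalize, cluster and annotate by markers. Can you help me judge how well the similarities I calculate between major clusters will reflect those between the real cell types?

I first ask what separates these clusters besides cell identity. Seven bead preparations could differ in capture efficiency or barcode quality. But tagmentation happens before nuclei meet beads, and each preparation samples the same mixture of types, so bead effects should fall similarly across clusters. To distort the relationships, they would have to rival the large, locus-specific differences between neurons and glia. That seems unlikely with protocol, strain, age and sex matched.

What wouldn't cancel? Depth normalization equalizes totals but not sampling noise, so a rare cluster can look less similar to everything. Still, a class making up just 2% of these cells has about 1,300 members and probably millions of fragments, enough for a stable profile. Ambient chromatin and doublets push the other way by adding shared signal, but after gradient purification and filtering I would expect a modest contribution, unlikely to reorder major classes.

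I expect your similarities to reflect the real relationships well, with excitatory subclasses grouping together, inhibitory neurons next, and non-neuronal classes further away. The exact coefficients will depend on the peaks and metric chosen, so I would trust their ordering most. I would calculate them from pseudobulks downsampled to equal fragment counts, and confirm that the bead preparations mix within clusters before considering any batch correction.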